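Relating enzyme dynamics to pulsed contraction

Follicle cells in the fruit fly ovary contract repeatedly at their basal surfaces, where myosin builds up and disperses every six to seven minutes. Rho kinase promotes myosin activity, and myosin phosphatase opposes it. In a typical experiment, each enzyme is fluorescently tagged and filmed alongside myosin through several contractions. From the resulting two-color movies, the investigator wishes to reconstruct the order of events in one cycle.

The area measured largely decides the answer. A cell-wide average reports how much protein enters or leaves the imaged plane, and it readily shows Rho kinase pulsing ahead of myosin. Phosphatase mainly changes position within that plane. Its enrichment at the myosin patch is balanced by depletion nearby, making the same average look nearly constant.

For a patch occupying fraction p of the cell and drawing evenly on the remainder, an enclosing mask of fraction f retains p(1 − f) / [f(1 − p)] of the local amplitude. This falls to zero as the mask fills the cell.

One therefore measures at two scales. After centroid registration, locate the brightest medial patch in the time-averaged myosin image and anchor a small square inside its half-maximum contour. Record both channels there and across the entire basal surface. Correct for bleaching, scale traces to their means, and obtain period and delay from autocorrelation and cross-correlation, respectively. A rhythm confined to the square points to redistribution, whereas one at both scales points to net recruitment.

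These placement rules are only starting points. Check that the delay withstands modest changes in square size.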